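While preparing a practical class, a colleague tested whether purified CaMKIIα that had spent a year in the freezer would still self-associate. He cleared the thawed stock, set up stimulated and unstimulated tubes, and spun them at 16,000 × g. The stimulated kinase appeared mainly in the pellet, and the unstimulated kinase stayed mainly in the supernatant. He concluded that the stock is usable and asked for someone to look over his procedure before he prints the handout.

His procedure and his reading are sound. The force would be a concern if the protein were CaMKIIβ on its own. Induced β clusters mostly fail to sediment at 16,000 × g, probably because they are smaller or more loosely packed, and detecting them takes a 30 min spin at 100,000 × g. His protein is α, for which the lower force separates clusters from free holoenzymes. He has no reason to move the class reactions into an ultracentrifuge.

The handout should give the whole procedure as follows.

1. Before class, the instructor clears the stock at 100,000 × g for 45 min at 4 °C and keeps the supernatant. This removes aggregates formed during storage or thawing.
2. Students prepare the stimulated tube in low-salt buffer at pH 6.4, with final concentrations of 0.5 µM kinase, 2 mM CaCl2, 1 µM calmodulin, 1 mM ADP and 10 mM MgCl2.
3. They prepare a second tube with the same amount of kinase at pH 7.4, adding EGTA and withholding calcium, calmodulin and ADP. This tube measures background pelleting.
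4. Both tubes stand for 5 min at room temperature.
5. Equal volumes are centrifuged at 16,000 × g for 30 min at 4 °C.
6. Students carefully draw off each supernatant, dissolve each pellet in sample buffer, and run equal proportions of the two fractions on a gel.
7. They quantify the kinase in the pellet (P) and supernatant (S), keeping the signals within the linear range, and work out P/(P + S).
8. They hand in the stimulated fraction, the unstimulated fraction and the ratio between them.

A clear rise over a largely soluble control is evidence of induced self-association. That is what he saw, so he can use this stock and keep the microcentrifuge spin for the class.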